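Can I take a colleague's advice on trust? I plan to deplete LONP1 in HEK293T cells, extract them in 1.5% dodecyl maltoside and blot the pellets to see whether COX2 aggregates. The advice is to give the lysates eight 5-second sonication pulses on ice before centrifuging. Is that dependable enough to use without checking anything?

You can rely on the step, but keep one control on the blot. In human cells depleted of LONP1, sonication cuts the amount of COX2 that pellets from this detergent, whereas CLPX and TID1 stay insoluble. An unsonicated pellet therefore overstates how much COX2 is strongly insoluble.

Your control is CLPX, which should remain in the sonicated pellet. If it leaves, try turning the power down first. Go ahead and pulse both depleted and control lysates, and call COX2 strongly insoluble only if its pelleted share is still higher in the depleted cells.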